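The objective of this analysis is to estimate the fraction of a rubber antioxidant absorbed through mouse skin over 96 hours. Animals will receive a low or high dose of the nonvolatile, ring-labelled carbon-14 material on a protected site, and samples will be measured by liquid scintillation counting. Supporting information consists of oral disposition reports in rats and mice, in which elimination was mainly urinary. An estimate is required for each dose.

**Required samples.** Expired air will be collected throughout at both doses. Omitting it could lose roughly a quarter of absorbed label at the low dose, and neither oral report limits that loss. This magnitude is poorly established and will not be used for adjustment.

**Collection.** Individual sealed, flow-through glass chambers will vent through duplicate isopropanol traps in series, then two 1 N sodium hydroxide traps, all ice-cooled. Traps will be changed at 4, 8, 12, 24, 48 and 72 hours, removed at 96 hours, and counted separately. Breakthrough will prompt earlier changes.

**Endpoint.** Percent absorbed equals 100 × (urine + cage rinse + feces + gut contents + tissues + carcass + CO₂ + exhaled volatiles) ÷ applied activity. Washed application-site skin will be tabulated separately.

**Checks.** Target recovery is 90–110%, with any shortfall weighed against the amount absorbed. Trap counts will be verified using an animal-free dosed chamber, barium carbonate precipitation and the radiochemical impurity level.

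**Missing data.** Animals lacking air samples will yield lower bounds unless recovery is essentially complete. Unrecovered label will not be assigned to CO₂.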